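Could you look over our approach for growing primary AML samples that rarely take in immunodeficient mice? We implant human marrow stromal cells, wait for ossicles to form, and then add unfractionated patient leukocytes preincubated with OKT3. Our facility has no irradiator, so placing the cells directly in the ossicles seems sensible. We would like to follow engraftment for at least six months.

Deliver the cells intravenously, since AML reaches established ossicles about equally well that way, even in unirradiated hosts. Direct placement can let T cells survive OKT3 pretreatment, producing graft-versus-host disease while a weak graft is still emerging.

Use 1 µg OKT3 per million cells for 15–30 minutes, then inject 0.4–1.0 million cells per mouse without washing. Any local injection should follow physical T-cell depletion.

Data are few and not consistent across laboratories, so verify this with a poorly engrafting sample, monitoring weight, blood CD3 and, finally, leukemia within the ossicles.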